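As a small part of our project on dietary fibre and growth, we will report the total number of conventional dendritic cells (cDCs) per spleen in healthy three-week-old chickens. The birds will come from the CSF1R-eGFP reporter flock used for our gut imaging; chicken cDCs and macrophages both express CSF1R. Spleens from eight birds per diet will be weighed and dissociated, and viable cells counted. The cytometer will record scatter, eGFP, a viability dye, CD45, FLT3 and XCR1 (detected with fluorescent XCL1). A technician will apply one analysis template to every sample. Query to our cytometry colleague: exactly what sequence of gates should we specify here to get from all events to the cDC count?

The familiar spleen template comes from mice, where red cells are easily removed and cDCs are picked out by CD11c and MHC II. Chickens have nucleated erythrocytes and thrombocytes, so I can't rely on scatter to give me clean leukocytes. CD45 removes the erythrocytes, and any thrombocytes passing that gate should fail the dendritic cell markers.

High FLT3 together with XCR1 identifies the recognised chicken splenic cDC population. In a mouse, requiring XCR1 would discard the large cDC2 subset, but chicken splenic cDCs are predominantly cDC1-like, so that objection carries little weight. Requiring both markers also excludes macrophages and FLT3-positive precursors lacking XCR1. Strong activation could reduce XCL1 binding, but these are healthy birds.

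It is tempting to start with eGFP because the flock provides it. However, macrophages express CSF1R too, so it cannot make the separation I need. A transgene's brightness also need not track the native gene in every cell. I expect the cDCs to be largely green, but an eGFP threshold adds little specificity after FLT3 and XCR1 and could only remove cells from that population.

For the total, the cytometer's denominator has to match what was counted in the suspension. Multiplying a fraction of CD45-positive cells by a count that includes nucleated erythrocytes would inflate the answer. The stated count is of viable cells, so all live singlets are the matching denominator. Spleen weight is unnecessary when the whole organ is dissociated.

Specify a broad FSC/SSC gate excluding debris, then singlets, viability-dye-negative cells, CD45-positive cells, and finally FLT3-high XCR1-positive cells, with no eGFP gate. Divide that count by all live singlets and multiply by the viable cells per spleen, treating erythrocytes the same way in both counts. I am confident this suits the diet comparison.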